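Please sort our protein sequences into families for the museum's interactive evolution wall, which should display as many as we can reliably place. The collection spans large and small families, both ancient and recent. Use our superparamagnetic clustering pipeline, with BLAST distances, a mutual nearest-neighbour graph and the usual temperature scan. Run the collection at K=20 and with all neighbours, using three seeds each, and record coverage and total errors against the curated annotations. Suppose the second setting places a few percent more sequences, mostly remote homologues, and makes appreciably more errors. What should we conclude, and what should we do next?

More coverage with more errors looks like a simple trade-off, but I can't tell from totals where the errors fall. If they sit among the newly placed remote homologues, those additions may be unreliable. If they sit among sequences that K=20 already placed correctly, the denser graph is probably merging families, and the additions themselves might be perfectly good. Those cases call for different walls.

The mixture of families makes the second possibility plausible. With K=20, members of a large, recent family fill their neighbour lists with close relatives, so a distant member fails the mutual test and stays unplaced. Allowing all neighbours rescues it, but also admits weak links through shared domains, which could pull small families into large ones. A few such mergers could produce many errors. I suspect both effects occur, though I can't say in what proportion, and discarding the whole run could cost the wall its most interesting ancient relationships.

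Random variation is an unlikely explanation if the gap holds across three seeds. Both settings use the same BLAST distances and temperature scan, so a difference in input isn't responsible either. Incomplete curation could make some true remote relationships count as mistakes, but I have no evidence for that, and I wouldn't overrule curators on a public display. Scanning more values of K would cost time while returning the same ambiguous totals.

For now I conclude only that all neighbours reaches further and is worse on total errors. I'll split the existing results into sequences placed by both settings and those placed only with all neighbours, and calculate error rates for each, which needs no new clustering. The K=20 families will form the wall's backbone. If the additions are about as accurate as that backbone, I'll attach those that map to a single family in all three seeds, without merging families. Otherwise, they stay unplaced.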